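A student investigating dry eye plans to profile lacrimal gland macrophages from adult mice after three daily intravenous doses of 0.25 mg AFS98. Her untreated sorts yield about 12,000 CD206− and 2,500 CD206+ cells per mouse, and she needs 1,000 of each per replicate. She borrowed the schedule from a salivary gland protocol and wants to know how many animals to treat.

**Question 1. Can she predict survival from the salivary gland or from CSF1R mutants?**

She cannot. Mutants reveal developmental needs, whereas brief blockade tests what established cells need now. In the submandibular gland, CD11c+CD206− cells are strongly depleted, but CD206+ outcomes range from relative sparing to marked loss across labs and regimens. The reason is untested, and another tissue needs its own check.

**Question 2. What should she budget initially?**

She should assume that both subsets mostly disappear. A placeholder retention of 0.1 leaves 1,200 and 250 cells per mouse. Dividing 1,000 cells × a 1.5 safety factor by each yield and rounding up gives two and six mice, so she budgets six per replicate. Fully spared CD206+ cells would make the other subset limiting, at two mice.

**Question 3. What settles the final number?**

She pilots her schedule in a few treated and isotype mice, then substitutes each subset's ratio of absolute counts per gland. Percentages would conceal shared losses. Sections stained for IBA1 and CD206 show whether missing cells were depleted or poorly extracted.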